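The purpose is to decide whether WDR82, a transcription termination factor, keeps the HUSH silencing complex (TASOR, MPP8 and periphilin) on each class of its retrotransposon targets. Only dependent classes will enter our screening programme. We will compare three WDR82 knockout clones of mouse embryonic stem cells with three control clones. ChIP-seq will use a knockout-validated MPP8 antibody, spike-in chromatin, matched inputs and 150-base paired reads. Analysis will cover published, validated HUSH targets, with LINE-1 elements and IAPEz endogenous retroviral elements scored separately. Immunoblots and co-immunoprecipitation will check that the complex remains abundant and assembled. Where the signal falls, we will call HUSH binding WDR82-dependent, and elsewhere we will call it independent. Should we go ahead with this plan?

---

A fall in MPP8 signal could simply reflect less HUSH in the knockout cells, or a poorer immunoprecipitation. The immunoblots and co-immunoprecipitation address the first possibility, while spike-in chromatin and matched inputs address the second and let us see even a genome-wide loss. Three clones per genotype make a clonal quirk unlikely to decide the outcome.

Repetitive sequence is another concern, because young LINE-1 and IAPEz copies can be nearly identical. Paired 150-base reads will not place every fragment, but we are deciding by class, and a fragment of uncertain location can still be assigned to its family. The same ambiguity applies to both genotypes, so it should not mislead us.

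The harder question is what an unchanged signal would mean. MPP8 has its own chromodomain, which binds H3K9me3, and it also associates with TASOR2 in a separate complex. Its presence therefore does not establish that TASOR-containing HUSH is there. IAPEz elements carry dense H3K9me3, deposited by SETDB1 through KRAB zinc-finger proteins and KAP1, a route that does not require HUSH. If WDR82 loss released TASOR and periphilin from these elements, the mark could persist and keep MPP8 bound. At LINE-1 copies whose methylation relies more on HUSH, MPP8 would be likelier to fall. We would then call LINE-1 dependent and IAPEz independent, even though both had lost the complex.

Our controls would not expose that mistake. Knockout validation shows that the antibody recognises MPP8, and co-immunoprecipitation shows that the complex exists in the extract, but neither tells us which partners are present at a particular element. We cannot be sure that the subunits will separate, but it is plausible enough to risk wrongly excluding a whole class.

We should go ahead only after adding spike-in ChIP-seq for TASOR, with a knockout-validated antibody, in the same six clones. A class should count as independent only if TASOR stays along with MPP8, and loss of TASOR should qualify it for screening.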